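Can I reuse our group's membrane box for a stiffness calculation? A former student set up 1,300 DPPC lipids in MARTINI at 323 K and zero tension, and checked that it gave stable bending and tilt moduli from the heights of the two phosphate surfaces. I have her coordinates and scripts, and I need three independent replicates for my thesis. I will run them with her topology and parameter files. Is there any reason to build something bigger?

**Best answer:** Keep the box. An inherited size becomes risky when the force field or composition changes, because that shifts the wavevector above which the leaflets stop undulating together. For DPPC, it is about 1.1 nm⁻¹ in MARTINI but 0.82 nm⁻¹ in CHARMM36, so going all-atom would call for nearly twice the lipids. You are using her parameters on the same membrane, so her size check still applies. Start each replicate with fresh velocities, discard the equilibration period, sample as long as she did, and fit with the existing scripts.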